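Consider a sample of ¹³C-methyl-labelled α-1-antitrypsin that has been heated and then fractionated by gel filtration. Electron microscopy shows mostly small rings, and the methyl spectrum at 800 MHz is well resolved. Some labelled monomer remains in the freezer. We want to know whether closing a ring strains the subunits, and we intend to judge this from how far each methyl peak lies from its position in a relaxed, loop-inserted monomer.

Prepare the relaxed monomer by cutting P1–P1′ with chymotrypsin, even though much of it will be lost as covalent complex. The reason follows from what a shift difference contains.

A methyl's shift reports its surroundings. For either nucleus, under matched conditions, we can write:

δ(polymer) = δ(fully inserted) + p

δ(reference) = δ(fully inserted) + s

Here p is the effect of being in a polymer, and s is the effect of any missing part of the inserted strand. Subtraction gives p − s, which measures p only when s is negligible.

Glu-C, the convenient catalytic choice, cleaves P5–P4 and leaves four positions unfilled. Near the base of sheet A, s then reaches about 0.3 ppm, so even an unstrained ring would appear strained. A stable, well-folded reference can still carry this term. Chymotrypsin fills those positions and removes it. The procedure follows from this.

1. To obtain the full strand, allow for low recovery, test the digest on an aliquot, and incubate bovine chymotrypsin with antitrypsin overnight at 37 °C, at roughly 1:1.5 by moles.
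2. To isolate that species, quench with an inhibitor cocktail active against serine proteases and run a 0–1 M NaCl anion exchange gradient in 20 mM Tris, pH 8.0. Reject fractions showing complex or intact protein on SDS-PAGE, and check the site by mass spectrometry if possible.
3. To avoid extra terms, use identical buffer and temperature. Working at 328 K sharpens the ring spectrum.
4. To identify peaks, assign abundant, undeuterated Glu-C product near 321 K. Transfer matches within 0.05 ppm in ¹H before considering structurally reasonable larger moves.
5. To combine the nuclei, calculate Δδ = √[ΔδH² + (ΔδC/4)²] and map it.
6. To expose s, repeat against the Glu-C spectrum, inspecting valines 145, 173, 311 and 321. Whatever appears only there belongs to the shortened strand.

For rings like these, p should be close to zero. That fixes the subunit's conformation, although the linkage can only be inferred.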